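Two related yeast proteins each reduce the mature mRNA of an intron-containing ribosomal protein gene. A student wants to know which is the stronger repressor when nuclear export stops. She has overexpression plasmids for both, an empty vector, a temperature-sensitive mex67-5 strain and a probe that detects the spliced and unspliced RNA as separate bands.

Most people would warm the mex67-5 transformants and calculate R = 1 − S(construct)/S(empty vector), with S the spliced signal normalised to SCR1.

Consider what produces S. Retained mRNA, made at rate k and degraded with rate constant d, approaches N = k/d. Let B be background plus leftover cytoplasmic RNA, assumed equal between cultures. A regulator removing a fraction r of N gives:

R = 1 − [(1 − r)N + B]/(N + B) = rN/(N + B).

If the nuclear exosome makes d large, N collapses and R approaches zero for both proteins.

First, therefore, lower d by using mex67-5 rrp6Δ, with wild-type and single-mutant controls.

Second, shrink B while preserving N. Old mRNA declines as 2^(−t/h), for time t and half-life h, but prolonged heat can deplete spliced RNA too. Sample empty-vector cells 15, 30, 60 and 120 minutes after shifting from 25°C to 37°C. Choose the earliest time with little old RNA and ample spliced signal, then compare R with its pre-shift value.

Evidence is limited and laboratories disagree. Verify nuclear retention by in situ hybridisation, recovery upon deleting RRP6, and renewed repression by an unmodified regulator.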